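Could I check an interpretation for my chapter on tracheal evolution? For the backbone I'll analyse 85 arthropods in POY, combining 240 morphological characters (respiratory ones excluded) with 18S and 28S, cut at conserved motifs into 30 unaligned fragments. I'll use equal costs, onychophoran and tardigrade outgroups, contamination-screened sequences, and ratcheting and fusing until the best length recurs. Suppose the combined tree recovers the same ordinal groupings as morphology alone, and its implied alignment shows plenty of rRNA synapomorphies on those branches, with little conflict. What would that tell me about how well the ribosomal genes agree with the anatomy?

The first thing to ask is whether anything could produce that agreement without the genes independently supporting it. Excluding respiratory characters protects your later tracheal reconstruction from the obvious circularity, and screening deals with misplaced contaminant sequences. Repeatedly reaching the same length makes a poor search unlikely. Long outgroup branches could disturb the root, but would hardly manufacture agreement across many orders.

The implied alignment is more troublesome. POY chooses nucleotide homologies and topology together, minimising their total cost, and the alignment is then traced from the winning tree. Your morphological characters help select that tree, so they also help decide which bases share a column. In the length-variable regions of 18S and 28S, many placements of gaps cost almost the same, and optimisation picks those that suit the branches in hand. A rival topology could yield its own alignment, also rich in synapomorphies and apparently low in conflict.

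Cutting at conserved motifs limits this freedom, because bases cannot move between fragments, but leaves it intact within each one. Nor can you assume that thousands of nucleotides would overrule 240 anatomical characters under equal costs. Many sites are invariant, and if the variable stretches fit several trees almost equally well, morphology can settle the outcome. Some of your synapomorphies may be perfectly sound, particularly in conserved stems, but counting them on this alignment cannot separate real agreement from accommodation.

I would therefore read your result as showing only that the ribosomal data do not oppose the anatomy strongly enough to overturn it under those costs. I am confident of that limit, although the genes may well turn out to agree. Before claiming congruence, run the same 30 fragments without morphology, starting from the unaligned sequences and fresh starting trees, and report which ordinal groupings return. Do not reuse the combined implied alignment, since it carries the anatomical influence with it. The combined tree can still serve as your backbone for mapping tracheae.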